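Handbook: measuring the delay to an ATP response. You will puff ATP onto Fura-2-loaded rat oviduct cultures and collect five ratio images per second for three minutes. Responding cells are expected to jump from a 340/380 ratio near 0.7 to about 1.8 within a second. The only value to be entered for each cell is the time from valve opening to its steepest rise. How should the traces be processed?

Use the plain ratio. In these cultures, the 340 and 380 nm signals can decline unequally, and the resulting drift distorts peak height and recovery measured from a constant baseline. This protocol measures neither. It times a large, abrupt jump, and slow drift adds very little between images taken 0.2 seconds apart.

1. Outline each cell and calculate its ratio with your usual background handling. Separate outlines keep an early responder from blurring the timing of a late one.
2. Subtract each frame's ratio from the next. The response should produce steps of roughly 0.2 or more, far above anything a slow change could contribute, whatever its source.
3. Find the largest increase after the valve opens, and confirm that it lies on the main upstroke. This keeps you from timing a speck of passing debris.
4. Assign that increase to the midpoint of its two frames, so that every cell is timed by the same rule.
5. Subtract the valve time and enter the delay, without fitting any baseline correction.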